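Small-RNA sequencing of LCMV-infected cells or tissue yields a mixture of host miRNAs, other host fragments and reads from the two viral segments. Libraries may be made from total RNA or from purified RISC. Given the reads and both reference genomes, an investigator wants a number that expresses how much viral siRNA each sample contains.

Consider how a short viral RNA arises. Dicer cuts double-stranded RNA into pieces of about 22 nt, and its likely products concentrate near segment ends. Those ends also yield a largely Dicer-independent species, probably from mRNA, comprising one non-templated G and 19 templated nucleotides. One more templated base makes it 21 nt long.

The 21–23-nt total, T, therefore contains G-bearing terminal reads, F, along with candidate siRNAs. RISC purification retains both classes, and masking the termini discards members of both. The distinguishing feature is the G.

Because that base has no template, end-to-end alignment rejects the read or records a mismatch. Local alignment exposes it as a soft clip. Allow three clipped bases at most, add them back to the length, and obtain F by counting 21–23-nt reads that begin at a terminus with the extra G on either strand. It follows that:

Candidate abundance = 1,000,000 × (T − F) ÷ host miRNA reads.

The subtraction is a reasoned precaution and could remove some Dicer products. Report F too, and check it against Dicer-deficient material where possible.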